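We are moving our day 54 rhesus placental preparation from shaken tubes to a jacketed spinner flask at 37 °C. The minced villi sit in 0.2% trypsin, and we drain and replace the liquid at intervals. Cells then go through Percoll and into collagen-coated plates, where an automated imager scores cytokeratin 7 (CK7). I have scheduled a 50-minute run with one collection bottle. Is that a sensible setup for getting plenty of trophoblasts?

Plan for about 200 minutes and more bottles. With mild trypsin, the productive period can begin just where your run ends. The first 50 minutes tend to release debris and a few poorly attaching cells. The next 150 can supply far more trophoblasts, with little stromal contamination after Percoll and plating.

Collect at 10, 20 and 50 minutes, then every half hour up to 200, adding serum to 10% each time. Stirring may shift the window, which rests on one laboratory's experience anyway, so purify and plate all eight fractions separately on your first run. Freeze and thaw a little of each as well.

Add vimentin and nuclear channels to the imager. At 24 hours, have it report CK7-positive, vimentin-negative cells as a percentage of all nuclei. Around half the early cells may carry both markers, so CK7 alone can make poor fractions look excellent.

Combine the fractions that reach 90% and also yield, attach and thaw well. End future runs when output declines or vimentin-only cells increase.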